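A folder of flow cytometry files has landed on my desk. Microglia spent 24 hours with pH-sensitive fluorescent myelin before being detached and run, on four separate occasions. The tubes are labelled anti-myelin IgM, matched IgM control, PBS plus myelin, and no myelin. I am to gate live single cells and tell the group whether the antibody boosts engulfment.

My reflex is to use the isotype tube as the reference. But this isotype spent a day with living cells, and control IgM can reduce myelin uptake over that time. Switching to a cytometer does not undo that biology. A dimmer reference could make an idle antibody look active.

The PBS tube is therefore my baseline, provided it matches the antibody buffer and no preservative was carried over. Using identical gates, I'll subtract the no-myelin mean fluorescence from the other means. For each run I'll calculate antibody/PBS, control/PBS and antibody/control, then obtain 95% intervals on the log scale and convert back. My sample size is four runs, however many events were collected.

Only an antibody/PBS interval above 1 supports a boost. If antibody/control clears 1 as well, I can call it specific. Beating the control alone proves no increase.

I'll report control/PBS beside both, since suppression is documented for only one product. If ours shifts the baseline, I'll request a repeat with a different nonbinding IgM.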